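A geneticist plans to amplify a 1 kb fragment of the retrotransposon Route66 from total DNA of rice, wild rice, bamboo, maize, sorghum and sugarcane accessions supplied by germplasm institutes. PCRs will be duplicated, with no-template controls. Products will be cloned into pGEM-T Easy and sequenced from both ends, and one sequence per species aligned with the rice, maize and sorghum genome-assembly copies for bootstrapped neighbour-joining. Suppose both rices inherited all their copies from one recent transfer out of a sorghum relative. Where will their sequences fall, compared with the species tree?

In the species tree, rice and wild rice are sisters and lie closer to bamboo, while maize, sorghum and sugarcane form a distant panicoid group. A transferred element follows its donor's history up to the transfer, so the rice copies should carry sorghum-like sequence despite roughly 50 million years or more of separation between the hosts.

One concern is that a single clone represents a multicopy family, and sampling different ancient lineages can distort a tree. Here, however, every rice copy descends from the same recent transfer, so any clone will carry that signal. The choice of sorghum or sugarcane copy could change the exact nearest neighbour, but would not return rice to bamboo. Likewise, PCR chimeras among rice copies would merely join close relatives, and a few polymerase errors per kilobase are small beside the divergence between these grass lineages.

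Contaminated or mislabelled accession DNA could also mimic transfer while leaving no-template controls clean. The independently produced genome assemblies check this, because the rice clone should group with the rice assembly copies, which owe nothing to these PCRs.

The rice and wild rice sequences should therefore cluster together with the rice assembly copies inside the panicoid group, beside sorghum or the sorghum and sugarcane lineage, and away from bamboo. Maize should generally lie further out. The distance between rice and sorghum copies should be unusually short, and the conflict with the species tree is likely to be well supported, although the order among the closest sequences may remain unresolved.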